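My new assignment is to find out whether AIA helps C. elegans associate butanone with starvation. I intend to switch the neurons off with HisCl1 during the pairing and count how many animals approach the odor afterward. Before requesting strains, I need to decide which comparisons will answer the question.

My instinct is to request only the cleanest driver, but AIA-restricted lines can keep learning under histamine, possibly because silencing is incomplete. I could wrongly discard AIA.

I need gcy-28d::HisCl1, where histamine almost eliminates learning. Since it reaches other neurons too, I'll remove the channel from AIA using sense and antisense RNA under the long ins-1 promoter, checking spread with a matching GFP knockdown. Both strains get no-odor and no-histamine controls. If removing AIA's channel restores learning despite histamine during training, I'll count AIA as a contributor.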